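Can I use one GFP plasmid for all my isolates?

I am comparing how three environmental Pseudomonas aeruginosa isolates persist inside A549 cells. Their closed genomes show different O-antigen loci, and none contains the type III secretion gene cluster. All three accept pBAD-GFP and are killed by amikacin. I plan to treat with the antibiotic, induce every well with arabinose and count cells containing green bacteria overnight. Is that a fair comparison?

Use the same plasmid and the same induction for all three, as you planned. Inducing after amikacin suits this job because killed bacteria stuck to the cells cannot make new GFP.

The time to worry is when some of your strains have a working type III secretion system. Arabinose induction of pBAD-GFP can reduce their secretion and their spread into the cytoplasm, while strains without the system remain in vacuoles regardless. That narrows the apparent gap, and it is why secreting strains are better labeled with a reporter driven by one of the system's own promoters.

Your genomes show that every isolate lacks the cluster. There is no type III secretion for induction to disturb, and such a reporter would have no ExsA to switch it on.

Go ahead with 200 µg/mL amikacin and propidium iodide at 3 hours, followed by 1% L-arabinose in all wells at 3.5 to 3.75 hours. Take hourly images from 4 to 20 hours, and count the invaded cells that still exclude the dye.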